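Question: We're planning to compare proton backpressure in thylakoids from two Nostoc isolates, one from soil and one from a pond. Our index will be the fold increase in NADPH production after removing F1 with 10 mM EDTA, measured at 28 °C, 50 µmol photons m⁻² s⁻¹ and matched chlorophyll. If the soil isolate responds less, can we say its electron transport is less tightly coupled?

Best answer: Your index credits the whole effect of a stripping treatment to one component. But stripping breaks whichever contacts are weakest, and normalising to something firmly held conceals the extra losses. In cell fractionation, for instance, the regulator YAP1 washes off chromatin while histone controls look perfect, which can obscure differences between conditions.

Your firmly held marker is chlorophyll, and your vulnerable component is the phycobilisome antenna, which contains none. At modest irradiance, antenna loss would lower both indices. If the soil isolate simply sheds more, you would wrongly call it less coupled.

I can't say how much Nostoc loses. In Synechocystis, though, EDTA pulls off enough phycobilisomes with F1 to cap stimulation near 35%, when the effect with antennae restored is about twofold.

So purify phycobilisomes from each isolate. Wash out the EDTA with 10 mM MgCl₂, and give stripped and unstripped membranes their own antennae, initially at 18 µg phycocyanin per 5 µg chlorophyll. Allow 20 minutes in darkness, pellet and assay, raising the amount until it makes no further difference. Compare the isolates once each stripped preparation approaches its reconstituted, unstripped control with 5 µM FCCP.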